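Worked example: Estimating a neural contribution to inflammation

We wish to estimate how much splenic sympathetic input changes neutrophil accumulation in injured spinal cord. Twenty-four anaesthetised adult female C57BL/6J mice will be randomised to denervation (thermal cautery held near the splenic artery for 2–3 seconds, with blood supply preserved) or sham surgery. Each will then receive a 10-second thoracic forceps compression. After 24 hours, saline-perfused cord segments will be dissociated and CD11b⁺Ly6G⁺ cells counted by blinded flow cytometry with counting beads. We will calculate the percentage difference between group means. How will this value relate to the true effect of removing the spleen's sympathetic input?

If this experiment gave the wrong answer despite clean shams and bead counts, I would look first at the cautery, because neither control shows that the nerve stopped working. Regrowth I can dismiss, since axons cannot reinnervate the spleen within 24 hours. Spared fibres are more plausible. However, the splenic nerves form a fine plexus on the outside of the artery, directly exposed to heat, while flowing blood cools the vessel wall. Most conduction can therefore be abolished with the artery left open. If the response scales roughly with innervation, sparing a fifth of the input would turn a true 40% reduction into about 32%. Hiding the effect altogether would probably require extensive sparing or frequent misses, which is less likely with a well-placed cautery.

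Next I wonder whether the heat could harm the spleen itself. An infarct would alter the neutrophil supply independently of nerves and could badly mislead me. But blood supply is preserved here, and a few seconds of local heating should add little inflammation to the abdominal surgery and cord injury that both groups receive.

I also consider the timing. Severed terminals retain noradrenaline and release some as they degenerate, so the spleen is not instantly free of transmitter. Still, impulses from the cord stop as soon as the axons are destroyed, which removes the injury-driven signal of interest. The result describes acute loss of input, and need not match long-term denervation.

I expect the percentage difference, taken relative to the sham mean, to be a reasonable estimate of the true effect on cord neutrophil accumulation at 24 hours, perhaps slightly understated by surviving fibres. Confirming splenic noradrenaline depletion in a few separate mice several days after cautery would be most useful for interpreting a null result.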